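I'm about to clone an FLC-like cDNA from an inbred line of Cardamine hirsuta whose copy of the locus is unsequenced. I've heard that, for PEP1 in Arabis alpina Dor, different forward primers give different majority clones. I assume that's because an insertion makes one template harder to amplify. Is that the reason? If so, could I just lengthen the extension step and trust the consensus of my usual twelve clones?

The reversal in Dor is real, and so are the two tandem first exons that supply its two coding sequences. Your explanation for the primer preference is only one candidate. An insertion in one 5′ UTR may hamper amplification, but most transcripts from that copy may instead lack one primer's site. Longer extension would do nothing for a missing site, and extra clones would help in neither case.

The effect hasn't been shown for your Cardamine gene, but with an unsequenced locus it is worth one more tube. Use the same cDNA and reverse primer with another forward primer, initially one just ahead of the start codon. Sequence the two products directly, reading backwards from a shared exon to cover the opening codons.

If both traces are clean and identical, adopt that sequence for now. If they differ or are mixed, clone the products, count them separately and keep rare forms. Then sequence the locus with roughly 10 kb upstream to distinguish extra copies from splice variants before choosing.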